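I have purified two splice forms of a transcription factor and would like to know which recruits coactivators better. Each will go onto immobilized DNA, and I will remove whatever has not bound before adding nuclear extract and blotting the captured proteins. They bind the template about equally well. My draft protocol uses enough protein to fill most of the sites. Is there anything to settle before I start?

Find each form's input separately. Extra factor can lower coactivator recovery, even with sites to spare and unbound protein removed, and similar DNA binders can have optima several-fold apart. An overloaded strong recruiter could therefore look weak.

Holding everything else fixed, run twofold dilutions of each form through the whole pulldown, including a no-factor sample. Blot for a coactivator both are known to recruit. Compare the forms at the lowest input that gives each its near-maximal signal above background. How often overloading occurs is uncertain, so let your own curves decide.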